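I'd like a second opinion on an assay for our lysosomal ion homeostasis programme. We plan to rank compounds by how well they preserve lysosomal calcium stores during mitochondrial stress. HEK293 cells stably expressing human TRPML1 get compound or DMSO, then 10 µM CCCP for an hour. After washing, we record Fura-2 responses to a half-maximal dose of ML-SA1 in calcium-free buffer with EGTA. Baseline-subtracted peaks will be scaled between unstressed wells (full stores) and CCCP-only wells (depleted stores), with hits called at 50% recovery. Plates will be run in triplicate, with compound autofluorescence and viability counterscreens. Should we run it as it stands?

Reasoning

What does the peak measure? It reflects stored calcium, channel opening and cytosolic clearance together. With a half-maximal agonist dose, there is plenty of room for channel sensitivity to change the answer.

Could the stressed cells change that sensitivity? Yes. Mitochondria exposed to CCCP can generate reactive oxygen species, and oxidants activate TRPML1. Over an hour, that may drain some calcium. It may also leave the channel more responsive to ML-SA1. Washing out CCCP need not reverse this. Depolarized mitochondria also take up less calcium, so the same release can produce a taller cytosolic peak.

Are the stores at least sure to be depleted? No. CCCP can dissipate the lysosomal proton gradient, which may reduce loading, but it also changes the pH that regulates the channel. I can't assume that depletion wins. CCCP-only wells could match or exceed unstressed wells. The scale would then collapse or invert. Even with a normal-looking window, an antioxidant could protect stores yet lower the peak.

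Do the existing controls help? EGTA largely removes influx through surface TRPML1. The counterscreens cover fluorescent and toxic compounds. Triplicates reduce noise. None of these separates channel gating from store content.

So I would not run it as it stands. I am fairly sure the peak is confounded, though less sure that the window will invert. Base the ranking on release that bypasses TRPML1, such as the integrated response to GPN in calcium-free buffer. GPN can also mobilize ER calcium, so empty the ER with thapsigargin first in every well. Before screening, run one pilot comparing unstressed and CCCP-treated cells with this readout, alongside a full ML-SA1 dose curve. Proceed only if CCCP clearly lowers the releasable pool. A larger ML-SA1 response without a larger pool would point to sensitization or weaker buffering.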